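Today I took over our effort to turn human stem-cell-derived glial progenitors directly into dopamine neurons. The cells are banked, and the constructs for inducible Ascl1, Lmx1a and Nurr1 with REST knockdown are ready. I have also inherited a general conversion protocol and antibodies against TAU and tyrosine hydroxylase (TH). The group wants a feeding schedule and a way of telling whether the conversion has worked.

The medium that best supports dopaminergic conversion depends on the cell being converted. Adult fibroblasts need chemical help. With those, I would add Lmx1b, Foxa2 and Otx2 and use N2 in 1:1 DMEM/F12:Neurobasal with CHIR99021, SB431542, LDN193189 and Noggin, without counting on dopamine release. Glial progenitors do better without those inhibitors, perhaps because they are developmentally nearer to neurons, though that idea is untested.

So I should not simply copy the standard recipe of NDiff227, those four inhibitors and valproate. It could cost me about nine tenths of the TH-positive cells I might otherwise get. The base itself is poor for this job, so it must change too.

My schedule begins the day after transduction, with 2 µg/mL doxycycline in glial medium, and doxycycline stays to the end. From day 3, I will feed with B27/Neurobasal containing the conventional, unoptimized support of 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. None of the cocktail goes in. I will not compromise with a short course of CHIR99021, because that also lowers TH efficiency.

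This guidance comes from a single lab with little replication, so our line needs its own check. Across independent batches, I will run each candidate base with the complete cocktail, without CHIR99021 and without any cocktail, treating close rankings cautiously.

My day-14 readouts will be TH-positive cells per well and the fraction of TAU-positive neurons expressing TH. TAU by itself is unlikely to separate good media from bad. I will follow with DDC staining and a potassium-evoked dopamine release assay at about three weeks. I will not call the cells mature, as they may lack pacemaking even at day 35.

Lastly, I will track Ki67 and GFAP, since unconverted glia go on proliferating in this medium. If bulk glial transcripts rise, I will examine the cell mixture before blaming the neurons.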